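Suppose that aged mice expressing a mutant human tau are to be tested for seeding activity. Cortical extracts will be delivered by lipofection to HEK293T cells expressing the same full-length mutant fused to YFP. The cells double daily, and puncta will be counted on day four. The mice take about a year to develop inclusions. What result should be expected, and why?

Model answer. The seeds are never observed directly. They count only if they make something else build up to a visible level. Any test with such an added condition reports genuine positives as negatives when they fail to meet it. In fibroblasts, for example, staining reveals the copper pump ATP7A mainly when it gathers in the Golgi, so normal amounts of dispersed protein can look like none.

Here the added condition is that tau–YFP must form puncta within days, in cells that keep dividing. Slowly growing aggregates might fail, and seed-containing brains would be called inactive. A weak or blank result is therefore plausible, though for tau this is only a suspicion.

The precedent is α-synuclein. A matching E46K reporter can entirely miss brain seeds from E46K mice given E46K fibrils, possibly because aggregation lags behind division. Full-length E46K,A53T–YFP, which adds an accelerating mutation, detects them.

The equivalent tau reporter must be found by trial. Test the matching construct beside faster-aggregating versions, using brain shown by blotting to contain insoluble tau. Compare each with its own control-brain background, and keep whichever separates the two best.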